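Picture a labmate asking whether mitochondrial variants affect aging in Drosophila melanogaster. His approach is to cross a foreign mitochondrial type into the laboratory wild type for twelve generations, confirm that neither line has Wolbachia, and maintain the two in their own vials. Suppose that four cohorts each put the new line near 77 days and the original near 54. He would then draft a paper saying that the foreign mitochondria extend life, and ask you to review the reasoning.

The draft would need to exclude a simpler reading, which is that the original line is unwell. Healthy medians are about 70–90 days, so the new line looks ordinary. In separately maintained stocks, an unnoticed infection can shorten the control's life, by roughly 20–40% in some wild-type backgrounds, although the loss in his could differ. Twelve backcrosses match nuclear genes without ensuring matched microbes, and four cohorts can repeat one error four times. I would ask for the following work.

First, he should screen both lines for Nora virus, which is the likely agent but may merely accompany another. He should pool flies aged past three weeks under assay conditions, since routine stocks often have low titres. RT-qPCR with 5 ng total RNA per 10 μl reaction is workable, alongside a positive control and a host reference gene. A second wild type will help show whether 54 days is short for his rearing conditions.

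Second, if either line is positive, he should bleach embryos of both, to keep their handling equal. They need 3 minutes in 3% bleach and two rinses of 1 minute each in distilled water, after which microbes recolonize from the food. This takes some weeks and resets the microbiome, but it restores lifespan in Nora-positive stocks. If the control is negative yet unusually short-lived, it is still the first thing to try.

Third, he should retest the descendants and aged flies from each cohort, since clean lines can turn positive. Sensible first precautions are separate handling and no contact with feces or used food from untested flies.

Finally, he should run bleached and unbleached versions of both lines together. Recovery alone would not convict Nora, which would require comparing cleaned flies with and without the virus added back.

He should hold the paper until then. If cleaning closes the gap, he should drop the claim, and if the gap persists, he should confirm it in an independently derived line.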